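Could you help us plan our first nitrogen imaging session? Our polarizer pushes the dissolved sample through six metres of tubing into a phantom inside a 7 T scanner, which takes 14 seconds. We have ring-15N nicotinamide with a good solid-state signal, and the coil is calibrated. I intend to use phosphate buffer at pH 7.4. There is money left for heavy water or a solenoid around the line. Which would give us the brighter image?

Hold off on both purchases and change the pH. Your tubing crosses low field just as a hand-carried sample does. There, neutral nicotinamide has an estimated T1 of 2–3 seconds, so exp(−t/T1) leaves you under 1%. Neither purchase is likely to rescue that, and D2O actually reduces lifetime and polarization in alkaline solution.

Load the polarizer with 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH in plain water, set to pH 13. Check that the fluid path tolerates hot alkali, and put no base in the concentrate, where it would cause hydrolysis.

Collect a shot at the outlet and verify that it reads 12–13. Do not settle for pH 8 because the pKa is 3.35, as the lifetime goes on rising well beyond that. At 12–13 the line should need no solenoid and the solution no protective agent. Your phantom needs no neutralization, so image it alkaline.

This rests on one polarizer, and experience elsewhere is mixed. Send both buffers down your own line and compare the first spectra before booking the session.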